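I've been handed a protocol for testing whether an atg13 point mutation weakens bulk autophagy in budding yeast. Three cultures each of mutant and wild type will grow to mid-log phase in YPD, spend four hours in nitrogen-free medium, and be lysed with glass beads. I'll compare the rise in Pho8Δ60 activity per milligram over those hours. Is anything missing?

I'm inferring a rate from a quantity of product, which goes wrong if much of it disappears meanwhile. In some mammalian cells, for example, stimulating autophagy lowers its marker LC3 because clearance outpaces formation. With Pho8Δ60, the corresponding drain is probably growth: an active mutant can look ordinary in YPD until division is arrested with 200 mM hydroxyurea for four to eight hours.

That requires cells to keep multiplying while the signal forms. Mine will be without nitrogen throughout that interval, and starved yeast barely divide. Activated enzyme will accumulate in both strains, so a smaller rise in the mutant will indicate less autophagy. Hydroxyurea has no job to do here. I'll take the starting samples, starve for four hours and compare the increases as written.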